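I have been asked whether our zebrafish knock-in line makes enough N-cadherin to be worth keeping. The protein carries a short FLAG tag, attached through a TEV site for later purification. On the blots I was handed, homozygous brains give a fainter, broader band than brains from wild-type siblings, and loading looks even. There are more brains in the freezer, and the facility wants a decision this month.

I should cut the tag off and compare the genotypes again before anyone retires this line. Even a small tag can smear a band and make a normal amount of protein look low. Even loading cannot tell me whether both forms are detected equally.

I'll lyse the spare brains without SDS, heat or cysteine-alkylating inhibitors, which inactivate TEV. Every lysate, wild type included, gets split into TEV and mock aliquots, incubated identically. First I need a pilot digest in which the cadherin loses its FLAG signal and runs as one band near wild type.

Then I'll denature, run all four conditions together, probe for cadherin itself and normalize each whole band region to loading. I want mean knock-in signal divided by mean wild-type signal for each treatment, with confidence intervals across fish.

The cleaved ratio is my answer, provided TEV leaves wild-type signal unchanged. A rise to about one means the shortfall came from detection, while a persistently low ratio suggests real loss. The evidence for this artifact comes from just one protein, so I'll also stain sections for native cadherin.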